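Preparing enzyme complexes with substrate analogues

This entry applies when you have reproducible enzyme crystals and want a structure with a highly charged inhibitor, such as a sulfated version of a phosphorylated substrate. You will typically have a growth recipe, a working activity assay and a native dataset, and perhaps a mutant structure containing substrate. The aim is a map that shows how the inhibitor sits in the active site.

Simply adding inhibitor to the drop can leave the site empty, even at a pH where substrate binds. An analogue's potency can fall about a hundredfold within 2.5 pH units, so steps 1 and 3 matter most.

1. Determine IC50 at several pH values with substrate concentration fixed. Cover the growth pH and continue well beyond the activity optimum, since the best pH for catalysis may be poor for inhibitor binding. If binding is already tight under growth conditions, soak there.

2. Estimate occupancy. For competitive inhibitors, Ki = IC50/(1 + [S]/Km), where [S] is substrate concentration and Km is measured at each pH. At inhibitor concentration [L], regard [L]/([L] + Ki) as a best case, because competing ions and lattice contacts can weaken binding.

3. Grow crystals normally, then move them to the most inhibitory pH they can withstand. Use fresh, concentrated buffer so that neither carryover nor ligand moves the pH.

4. Supply inhibitor close to its solubility limit to favour binding. A starting recipe for an acid phytase with inositol hexakissulfate is 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, diluted from a 30 mM stock warmed to 42 °C. Soak for 10–25 minutes at 16 °C.

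5. Hold pH, buffer and inhibitor constant during cryoprotection to prevent ligand loss. For this recipe, raise only PEG to 22% and glycerol to 30%. If diffraction deteriorates, soak more briefly or change pH gradually.

6. Inspect omit maps for the complete ligand, orienting it by a distinctive feature such as an axial substituent. An isolated tetrahedral peak suggests free sulfate or phosphate. If the pocket is vacant, reconsider pH before longer soaks or cocrystallization.

Support for this procedure is limited, and leaving out growth salts such as calcium acetate may account for some of its benefit. A milder pH may also work, so adapt the recipe to your own inhibition measurements.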